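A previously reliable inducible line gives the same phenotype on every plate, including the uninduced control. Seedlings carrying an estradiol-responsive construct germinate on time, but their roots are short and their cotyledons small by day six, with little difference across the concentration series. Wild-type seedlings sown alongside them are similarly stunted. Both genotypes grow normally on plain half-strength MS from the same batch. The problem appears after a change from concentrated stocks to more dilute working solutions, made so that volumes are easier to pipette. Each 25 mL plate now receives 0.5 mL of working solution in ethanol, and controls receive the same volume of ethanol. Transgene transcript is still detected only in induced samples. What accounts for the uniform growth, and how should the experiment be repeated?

The ethanol is stunting the seedlings. Adding 0.5 mL to 25 mL gives about 2%, enough to inhibit growth in both genotypes and mask any induced phenotype. The transcript result shows that induction still works.

- Return to stocks at 1,000 times the final concentration and add 25 µL per plate, giving 0.1% ethanol. For example, 10 mM stock gives 10 µM.
- For easier pipetting, add 250 µL to 250 mL of medium cooled to about 55 °C, then pour ten plates.
- Match the solvent across all doses, and sow fresh seed of both genotypes, including plain and solvent-only plates.

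By day six, solvent controls should match plain medium. If they still lag, reduce ethanol to 0.05% or less, or switch to DMSO.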